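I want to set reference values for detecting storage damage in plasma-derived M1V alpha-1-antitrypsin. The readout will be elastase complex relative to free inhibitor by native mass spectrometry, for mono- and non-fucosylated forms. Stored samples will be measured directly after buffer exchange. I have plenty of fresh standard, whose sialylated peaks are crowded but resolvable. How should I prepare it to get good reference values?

Your standard has to represent intact molecules, so be wary of any tidying step. When one part of a molecule works with help from another, disturbing the helper weakens it even though it remains in place. Protein fragments with two binding motifs offer an example: after denaturing purification they still bind, yet the weaker motif can barely engage, possibly because the structure positioning it is lost.

Your temptation will be neuraminidase. It spares core fucose but abolishes that sugar's enhancement of M1V complex formation, which seems to depend on the sialylated glycan tips. A digested standard would set the fucosylated form's relative binding too low, and could conceal its deterioration.

Leave the standard untreated. Using one substoichiometric elastase dose and at least three independent experiments, establish separate complex-to-free references for matching peaks 146 Da apart. If you later adopt digestion, recalibrate: desialylated M1V takes one shared reference for the pair. Compare treated with untreated material afresh for any other variant or protein.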